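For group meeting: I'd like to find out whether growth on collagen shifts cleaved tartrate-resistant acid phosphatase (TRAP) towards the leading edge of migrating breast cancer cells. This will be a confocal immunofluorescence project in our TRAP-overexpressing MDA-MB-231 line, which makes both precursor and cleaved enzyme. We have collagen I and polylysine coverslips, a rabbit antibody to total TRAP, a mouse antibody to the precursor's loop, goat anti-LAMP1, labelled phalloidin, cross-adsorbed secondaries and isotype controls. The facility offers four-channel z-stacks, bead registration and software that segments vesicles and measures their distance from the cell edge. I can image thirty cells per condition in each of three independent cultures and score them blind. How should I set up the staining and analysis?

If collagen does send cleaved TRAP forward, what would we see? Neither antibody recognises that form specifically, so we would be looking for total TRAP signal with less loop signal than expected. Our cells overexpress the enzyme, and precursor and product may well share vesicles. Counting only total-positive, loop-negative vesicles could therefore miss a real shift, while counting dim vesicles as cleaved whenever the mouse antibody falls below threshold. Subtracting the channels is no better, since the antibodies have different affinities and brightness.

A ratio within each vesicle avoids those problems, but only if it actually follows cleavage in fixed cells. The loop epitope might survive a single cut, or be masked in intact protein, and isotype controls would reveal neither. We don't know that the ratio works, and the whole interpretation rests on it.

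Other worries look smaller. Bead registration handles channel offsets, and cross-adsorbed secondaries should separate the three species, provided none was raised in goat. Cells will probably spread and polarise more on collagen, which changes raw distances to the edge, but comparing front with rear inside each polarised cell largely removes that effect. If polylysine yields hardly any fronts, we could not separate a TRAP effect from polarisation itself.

The deciding question is what these antibodies show when there is no cleaved enzyme to find. Merely reducing cleavage would not answer it, because the average ratio could rise while many vesicles still held masked precursor. We need cells with precursor but no detectable cleaved band on a reducing blot, and parental or mock-transfected cells are the first candidates to test.

We will stain those beside our line and ask whether vesicles bright for total TRAP still lack loop signal. If they do, or if we cannot find such cells, we will describe loop-poor vesicles as holding TRAP without an accessible loop, which could be cleaved, masked or both. A mismatch seen only where cleavage occurs would support reading the ratio as processing, without proving it.

We then image total TRAP, loop, LAMP1 and phalloidin at fixed settings, define fronts blind from actin, and compare front-to-rear differences between coatings, with the three cultures as replicates.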